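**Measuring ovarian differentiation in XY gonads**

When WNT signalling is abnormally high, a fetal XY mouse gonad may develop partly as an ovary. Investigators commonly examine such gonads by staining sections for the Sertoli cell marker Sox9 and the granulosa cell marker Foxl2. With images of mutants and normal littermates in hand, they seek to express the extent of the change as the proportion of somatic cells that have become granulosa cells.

A quick tally of Foxl2-positive, Sox9-negative cells would overstate granulosa differentiation by including supporting-like cells. This Pax8-expressing population ordinarily lies near the rete. In XY Znrf3 mutants it enlarges, becomes feminised and appears to occupy the ovarian poles as well, so the error survives exclusion of the rete and interstitium.

Sections should therefore be labelled simultaneously for Foxl2, Sox9 and Pax8, with Nr5a1 defining somatic tissue. The decisive choice is the Pax8 threshold, which must come from negative-control background because Pax8 is lowest in Foxl2-rich supporting-like cells. Both poles, the centre and the mesonephric border are scored separately. Cells with Foxl2 but neither Sox9 nor Pax8 are termed candidates and reported as 100 × candidates / gonadal somatic cells, with Foxl2/Pax8 cells given alongside.

The result remains provisional, as the scheme awaits validation and no known marker distinguishes the types cleanly. True proportions require single-cell RNA sequencing of individual gonads, clustered with XX and XY controls matched for stage and strain. The expansion is documented in only one mutant and strain through E14.5, and may matter less when reversal is complete.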